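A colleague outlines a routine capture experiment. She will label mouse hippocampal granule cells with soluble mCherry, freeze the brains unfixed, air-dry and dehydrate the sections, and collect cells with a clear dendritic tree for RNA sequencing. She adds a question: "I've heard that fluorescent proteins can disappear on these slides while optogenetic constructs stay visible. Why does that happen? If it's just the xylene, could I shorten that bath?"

What you heard is right, and it defeats this plan. Soluble mCherry and GFP become undetectable in fresh-frozen mouse brain after air-drying, ethanol and xylene. ChR2-YFP and eNpHR3.0-YFP continue to outline granule cell bodies and dendrites.

Those signals survive because the fluorophore is fused to a transmembrane protein. Even mCherry persists when attached to ChR2: in HEK293 cells that are dried, frozen and thawed, the fusion stays visible while free mCherry disappears. Not every membrane attachment will do, since lipid-anchored farnesylated GFP is lost from brain sections too.

The soluble proteins probably escape through damaged membranes, although the responsible step could be freezing, drying or time spent thawed. Since mCherry can disappear without any xylene, I would not rely on a shorter bath.

I recommend these revisions.

1. Most importantly, replace soluble mCherry with ChR2-YFP or eNpHR3.0-YFP, and check on the vector map that the fusion is direct.
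2. Titrate to about 10% of granule cells, so that individual dendrites stand apart.
3. Confirm expression in a mouse perfused with paraformaldehyde before its brain is frozen. If that tissue is dark, address expression and imaging first.
4. Mount 10–12 µm unfixed sections on glass. Right before capture, air-dry for five minutes, immerse for 30 seconds each in 75%, 95% and 100% ethanol, and clear for one minute in xylene. Judge the outlines on these slides.
5. Give every comparison group the same construct, as a working channel or pump may change transcripts.

If you later need only somata, pilot your existing reporter before replacing it. Embed fresh, barely warm sections onto precooled slides, keep them frozen, and run them rapidly through 70%, 95% and 100% ethanol and xylene. Taken as a whole, that procedure can preserve soma labeling by tdTomato and, more diffusely, EGFP. Your present selection depends on dendrites, so order the fusion before you inject.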